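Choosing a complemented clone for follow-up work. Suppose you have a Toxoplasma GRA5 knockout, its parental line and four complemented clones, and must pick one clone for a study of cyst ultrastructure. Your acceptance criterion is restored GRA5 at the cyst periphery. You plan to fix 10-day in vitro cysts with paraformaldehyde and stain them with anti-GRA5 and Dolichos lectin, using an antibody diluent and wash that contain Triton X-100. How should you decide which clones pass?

Replace the diluent and wash before judging any clone. At this age, Triton eliminates peripheral GRA5 staining in virtually every cyst, so even the parent would fail your criterion. Simply swapping in 0.01% saponin throughout still costs more than half of the rims.

Fix for 10 minutes in 4% paraformaldehyde and quench in 0.1 M glycine. Expose the coverslips to 0.01% saponin for 10 minutes, once only. Make the block, antibody solutions and washes without any detergent. The peripheral signal survives this procedure, and the lectin still labels 10-day walls. Process the parent and knockout alongside as positive and negative controls, and score coded images taken at the same settings.

Also carry a duplicate of each line through continuous saponin to inspect the interior, where the short treatment might overlook protein. Do not reject a clone for puncta or a missing rim on that duplicate. You would also need it for wall staining if you added cysts aged 2 to 3 days.

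Accept a clone when its briefly permeabilized cysts show a rim comparable to the parent's.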